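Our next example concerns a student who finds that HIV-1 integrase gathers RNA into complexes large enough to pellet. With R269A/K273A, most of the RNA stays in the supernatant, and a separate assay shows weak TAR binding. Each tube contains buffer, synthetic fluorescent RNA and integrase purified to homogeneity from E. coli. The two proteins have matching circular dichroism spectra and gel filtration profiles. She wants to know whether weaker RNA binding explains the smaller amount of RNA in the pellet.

Pellets like these form when a protein with several binding sites links RNA molecules into a network. Weaken the contacts and fewer links survive, so more RNA remains in solution. Misfolding or altered oligomerisation could have the same effect, which is why she checked them.

In cells or virions, we would have another concern. The host protein INI1/SMARCB1 uses the same C-terminal residues as RNA, and this mutant impairs both interactions, so a defect there cannot be assigned to RNA alone. But look at what is in her tubes. There is only buffer, synthetic RNA and pure protein made in a bacterium, which has no INI1. Losing contact with an absent partner cannot change the pellet. She can use the ordinary analysis without an INI1 assay.

First, she clears both protein stocks by centrifugation and matches their soluble concentrations. She checks the ratio of absorbance at 260 and 280 nm for nucleic acid carried through the purification.

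Second, she titrates each protein against a fixed amount of RNA. Temperature, incubation time and salt must match, and about 100 mM NaCl is sensible because high salt weakens RNA binding.

Third, she includes RNA alone to measure background sedimentation, and each protein alone to detect precipitation that needs no RNA.

Fourth, she spins all tubes identically, measures supernatant fluorescence and subtracts the buffer blank. The fraction pelleted is one minus the ratio of the sample reading to the RNA-only reading. Unspun mixtures tell her whether protein binding itself changes the fluorescence.

Finally, she repeats the titrations with independent protein preparations and compares the curves against their replicate variation.

If the difference holds, with folding, oligomerisation and solubility comparable, she should draw the straightforward conclusion. The mutant pellets less RNA in this mixture because it binds RNA less well.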